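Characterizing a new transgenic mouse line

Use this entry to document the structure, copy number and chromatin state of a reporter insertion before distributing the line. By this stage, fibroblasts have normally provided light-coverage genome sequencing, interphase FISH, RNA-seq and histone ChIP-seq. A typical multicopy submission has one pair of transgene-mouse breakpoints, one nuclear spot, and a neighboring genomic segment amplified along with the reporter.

Divide the copies among arrangements before assigning any to the locus. A reporter-only array has just two mouse junctions and can go unnoticed beside an array of alternating reporter and mouse DNA. Such coexistence is known from HPV cell lines, but its frequency in mice is uncertain. Steps 2 and 3 are the decisive checks.

1. Calculate copies per cell as ploidy × reporter depth / baseline mouse depth. Repeat for the flank, subtracting unamplified alleles. Surplus reporter hints at another array, although equal values cannot exclude one.

2. Prepare Southern blots with a reporter probe. Use an enzyme that spares the construct to check for extrachromosomal circles, and another that cuts it once. The latter releases construct-length fragments from circles and head-to-tail repeats, but predictable junction fragments from alternating repeats. Calculate f = junction signal / total signal to estimate the alternating share.

3. Comb and counterstain DNA, then perform FISH with reporter and flank in different colors. Classify every reporter-positive fiber until you have about a hundred. Requiring both colors would discard the very arrays you are checking for.

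4. Count reporter signals along alternating fibers. For continuous tracts, convert length using your calibration, typically 2 kb/µm, and divide by construct length. Use the highest counts because DNA breaks. Fiber frequencies are not copy fractions, and the longest arrays may represent few cells.

5. Compare the alternating count with f × total copies and with flank amplification. Use the same passage throughout, because drift can create disagreement.

6. Interpret reporter ChIP/input as a mean across arrays, since silent copies lower it. Judge the locus from junction-spanning fragments and flanking DNA. Compare any fusion transcripts with total reporter RNA to assess the locus's contribution.

7. State the limits. Fibers alone cannot locate a reporter-only array, and without structural checks such arrays remain possible. Confirmed single-copy lines need no partitioning.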